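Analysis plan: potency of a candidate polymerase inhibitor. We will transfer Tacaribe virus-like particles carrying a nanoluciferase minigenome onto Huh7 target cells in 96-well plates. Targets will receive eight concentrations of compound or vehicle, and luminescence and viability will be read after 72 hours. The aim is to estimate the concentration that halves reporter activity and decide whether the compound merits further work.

Luminescence arises when nucleoprotein (NP) and polymerase (L) express the delivered minigenome. Transfecting targets with both makes wells much brighter, but in this assay it largely conceals interference by deletion-type defective genomes. Whether it also shifts drug potency is unknown, so we will run parallel curves in untransfected and helper-supplied targets.

First, untransfected targets will receive untreated supernatant neat and at 1:3, 1:10 and 1:30. Spare wells, washed after uptake and read immediately, will measure transferred nanoluciferase. Supernatant from producers lacking L will define background. The final signal must clearly exceed both and follow dilution.

If it fails, we will try the producer helper dose scaled by well area, titrating to the least that gives a clear signal. Apparent inactivity in helper-supplied wells will count only if they track dilution and respond to a known inhibitory defective genome.

Each curve will be normalised to its own vehicle control and fitted separately over nontoxic concentrations. Provided untransfected targets pass, their potency estimate will decide whether the compound advances.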